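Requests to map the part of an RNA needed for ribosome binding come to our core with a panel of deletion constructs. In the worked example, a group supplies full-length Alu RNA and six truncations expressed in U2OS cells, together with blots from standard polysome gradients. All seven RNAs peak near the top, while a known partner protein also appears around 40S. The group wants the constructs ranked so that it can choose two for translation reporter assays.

Even the full-length RNA is missing where its partner meets the 40S subunit. If the reference complex falls apart during handling, every construct will look defective and the ranking will mean nothing.

1. Titrate on full-length RNA first, using 0, 0.5, 1, 2 and 3% formaldehyde for 10 minutes at room temperature after cycloheximide. Customary light fixation may miss contacts that need about 2%.
2. Quench with 100 mM glycine, wash, and sonicate in cold lysis buffer for five 10-second pulses. This releases fixed polysomes without destroying them.
3. Fractionate, digest with proteinase K and heat to recover cross-linked RNA. Score signal at 40S and heavier over total signal, which adjusts for differing RNA amounts.
4. Select the dose where the score stops rising, or the last before lysis deteriorates. Tolerate wider peaks, since retention determines the ranking. No dose is established across RNAs.
5. Rank all constructs at that dose, checking that eIF3 stays concentrated at 40S to guard against indiscriminate cross-linking.
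6. Verify the chosen pair by unfixed aptamer pulldown against an aptamer-only control, because the scores measure only comigration.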